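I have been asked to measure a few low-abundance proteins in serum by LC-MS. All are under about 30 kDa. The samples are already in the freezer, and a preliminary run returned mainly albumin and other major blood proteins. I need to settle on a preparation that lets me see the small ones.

Acetonitrile can separate them, but my diluent decides whether it does. With water, 60% precipitates the bulk proteins and should spare mine. With buffer, salt drags my targets down earlier and that window closes. A cautious 50% would retain more albumin, and urea is unnecessary because the solvent partly unfolds proteins already.

I will therefore mix serum, water and acetonitrile at 1:1:3 by volume, sonicate, spin and dry the supernatant. Since targets differ, I will blot pellet and supernatant for each before trusting the preparation.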